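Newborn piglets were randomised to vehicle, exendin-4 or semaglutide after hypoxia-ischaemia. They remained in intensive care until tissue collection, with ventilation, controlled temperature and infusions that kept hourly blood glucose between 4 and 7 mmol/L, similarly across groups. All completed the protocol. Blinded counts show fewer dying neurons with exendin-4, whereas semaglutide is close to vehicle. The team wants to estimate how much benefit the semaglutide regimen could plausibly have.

The standard estimate is a difference in group means, whose weakness is that it merges benefit with any harm the drug causes. To see whether that matters, write mean vehicle injury as V and approximate treated injury as

T = V − P + H,

where P is protection and H is extra damage from drug-induced hypoglycaemia. The observed benefit is therefore V − T = P − H.

In injured mouse pups, semaglutide can lower glucose for a day or longer at a dose where exendin-4 does not. H may then rival P, which is why such a null result warrants glucose measurements and a lower-dose retest with supplementation.

These piglets had normal, comparable glucose throughout. Thus H is zero, and V − T estimates P directly, with no deaths to distort either mean.

Use the ordinary comparison. Calculate SE = √(s₁²/n₁ + s₂²/n₂) from the groups' standard deviations and piglet numbers, then report (V − T) ± t × SE, using Welch's 95% critical value. An upper limit below the smallest worthwhile benefit argues against this regimen. Otherwise, useful protection remains possible.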